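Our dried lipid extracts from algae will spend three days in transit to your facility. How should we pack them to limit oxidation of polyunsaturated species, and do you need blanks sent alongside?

Send them under argon or nitrogen in sealed glass vials on dry ice, and yes, please include blanks.

Use amber vials with PTFE-lined screw caps, since plastics leach contaminants. Dry the extracts under nitrogen at no more than about 30 °C, stop as soon as the solvent has gone, then flush gently and cap immediately. Keep the light low, because chlorophyll in algal extracts promotes photo-oxidation. If you haven't already added an antioxidant, redissolve in a little solvent containing 0.01% BHT and dry again, telling us that you have done so. Store at -80 °C until collection.

Dry films are more vulnerable than solutions, so for very labile species or oxidised lipid measurements, degassed chloroform/methanol with BHT is a good alternative. It needs the appropriate dangerous goods handling, however, and dried extracts should travel well if kept cold and free of oxygen.

Put the vials in a divided box, then seal that in a foil barrier bag with an oxygen absorber and desiccant. Allow enough dry ice for five days, usually 10 to 15 kg in a thick polystyrene shipper. The outer box must be able to vent and carry the UN1845 dry ice label. Use freezer-proof vial labels, ship on a Monday, and send us the tracking number. If you can, keep half of each extract in case the parcel is delayed.

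For blanks, send two or three extractions without algae, made with the same solvents, tubes and drying steps, ideally with at least one per batch. Add an extracted medium or filter blank if either could have carried over. Blanks reveal contamination but not oxidation, so also include a few aliquots of pooled extract for QC and, if possible, a dried polyunsaturated standard mixed with a saturated one, whose ratio will flag losses.

Finally, enclose a sample list giving the biomass extracted, the extraction method, and any internal standards and their amounts.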